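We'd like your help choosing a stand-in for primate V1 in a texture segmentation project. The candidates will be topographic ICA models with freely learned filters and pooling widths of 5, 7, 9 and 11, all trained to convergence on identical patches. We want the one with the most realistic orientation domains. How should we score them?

Unequal training could spoil such a ranking, but yours will all converge on the same data.

Consider, though, that you are tuning how strongly a method orders its own display. Any score read from that display can reward tidiness that has no counterpart in the input.

Pooling shapes the clusters on the grid without giving topographic ICA the global retinotopy that would make the grid comparable to cortex. You could pick a winner whose orientations are as scrambled across the image as the losers' are.

Score them in visual space, with each well-fitted unit placed at its Gabor center. For each orientation class, use B spatial bins, roughly one per unit, and calculate D = Σ p log(pB) from the bin fractions p. Take its percentile among 10,000 random sets, repeating with four, five and six classes. Shortlist a model only if D is high and also beats orientation shuffles among its centers. Expect none to qualify, so add a smoothly retinotopic candidate now.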